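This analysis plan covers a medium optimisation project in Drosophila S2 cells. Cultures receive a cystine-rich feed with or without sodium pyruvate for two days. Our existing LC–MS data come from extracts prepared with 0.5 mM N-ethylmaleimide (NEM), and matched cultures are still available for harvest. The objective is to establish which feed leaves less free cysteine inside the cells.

Cys–NEM will represent total available cysteine, because even mild capping releases cysteine reversibly bound to pyruvate and can erase a real difference. To compare free cysteine, we will extract matched cultures in plain 80% methanol and measure 1DC and 3GC, the irreversible conjugates that cysteine forms with triose phosphates in living cells. After matching extracts for cell volume, we will divide each HILIC–MS peak by its labelled standard and report fold changes. These surrogates are unproven in our system, so we will verify that they track cystine supply and that triose phosphate levels match between feeds.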